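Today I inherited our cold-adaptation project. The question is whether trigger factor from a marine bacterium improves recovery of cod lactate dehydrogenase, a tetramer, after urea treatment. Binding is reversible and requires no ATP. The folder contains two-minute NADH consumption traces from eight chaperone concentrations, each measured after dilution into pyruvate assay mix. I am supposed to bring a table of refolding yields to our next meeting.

I need to count subunits that have folded but have not yet found partners. They could be nearly native on the chaperone, and carried-over chaperone could keep recapturing them in the cuvette. Assembly might then take ten minutes or longer. These short traces would miss the most enzyme where chaperone is highest, making it look harmful. I will measure again.

1. I will start with the most concentrated chaperone sample and read every 15 seconds for up to an hour initially. That duration is a guess. What matters is recording well beyond the point where the decline stops steepening.
2. I will choose an enzyme level at which NADH and pyruvate outlast the lag, then hold that level and the dilution constant, since assembly depends on concentration. Recording will start immediately so that I catch the fast samples.
3. I will slide a window along each trace, wide enough to smooth the noise, and fit the steepest sustained straight section. Each sample gets its own interval.
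4. My percent yield will be 100 × (sample slope − blank slope)/(native slope − blank slope), using the steepest section for an equal amount of native enzyme too.
5. I will list the lag in another column, taking the time where the fitted line crosses the starting absorbance.
6. I will extend any run that is still accelerating. If substrate loss or product buildup intervenes, I will mark the value as a lower bound.

I am borrowing this reasoning from GAPDH, so it needs checking here. More chaperone should lengthen the lag, and more enzyme at a fixed chaperone ratio should shorten it. Activation should also be much quicker than refolding from urea, or I may be counting fresh folding. Protease resistance could test whether the bound subunits are nearly native.

My table will state that yield includes assembly-competent subunits, and I will report any decline that persists at high chaperone.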